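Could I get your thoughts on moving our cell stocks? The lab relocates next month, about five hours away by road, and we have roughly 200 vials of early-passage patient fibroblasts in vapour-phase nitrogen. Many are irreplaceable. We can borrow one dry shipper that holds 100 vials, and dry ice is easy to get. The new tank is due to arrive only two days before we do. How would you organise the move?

I'd make two trips with the dry shipper, splitting each patient's vials between them so that no single accident loses a line. Keep the old tank filled and monitored until the second load has left. Dry ice, at about minus 78°C, is well above the roughly minus 130°C needed for stable storage, so I'd reserve it for replaceable stocks.

The new tank is the weak point, since two days leaves little time to discover a fault. Ask for earlier delivery, or leave the cells behind until it has held temperature for a week with a working alarm. Otherwise, borrow space in an established tank at the destination. If two trips are impossible, rent a second shipper or book a cryogenic courier.

Beforehand, check that your boxes or canes fit the shipper. Charge it according to the manual, usually over 24 hours, pour off free liquid, and weigh it over two days to check the loss rate. Recharge before each trip and carry it upright with a temperature logger, secured in a ventilated space separate from passengers.

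Map the vials in advance so transfers take seconds, and confirm any human material transfer paperwork. Start expanding any single-vial lines now to make backups. Finally, thaw a well-stocked line from the first load to check recovery before sending the second.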